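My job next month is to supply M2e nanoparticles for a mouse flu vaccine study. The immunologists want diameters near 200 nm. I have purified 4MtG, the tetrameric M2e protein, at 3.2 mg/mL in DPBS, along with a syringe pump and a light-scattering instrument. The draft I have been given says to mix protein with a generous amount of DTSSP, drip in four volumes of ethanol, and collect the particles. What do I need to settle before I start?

I need to move the DTSSP. It is tempting to think that plenty of crosslinker will catch the particles while they are small, but 4MtG particles come out larger the more DTSSP is present during desolvation. Adjusting the ethanol ratio would gain me little, since its effect is weak.

So I'll stir 1.2 mL of protein alone at 600 rpm and add 4.8 mL of absolute ethanol at 1 mL/min. I'll spin at 15,000 × g for 15 minutes, keeping everything so far at room temperature, and sonicate the pellet into 1 mL of DPBS.

Only then does DTSSP go in, at 5 mM, with an hour of stirring at 4 °C. I'll quench for 15 minutes with 30 mM Tris-HCl, pH 7.4, spin at 20,000 × g for 30 minutes at 4 °C, and sonicate into 1 mL of DPBS. That should give roughly 200 nm.

Unfixed particles might partly dissolve on resuspension, so I'll measure recovered protein alongside diameter and calculate the mouse doses from that figure.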